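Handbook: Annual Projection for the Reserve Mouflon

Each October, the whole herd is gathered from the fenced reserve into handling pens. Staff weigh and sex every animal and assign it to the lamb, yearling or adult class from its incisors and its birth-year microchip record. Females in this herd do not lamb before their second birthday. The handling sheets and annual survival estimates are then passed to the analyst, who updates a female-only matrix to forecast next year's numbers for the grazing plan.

1. Confirm how ages were assigned. In distant surveys, yearlings of both sexes are often taken for ewes, and the analyst must pool them into the denominator and double the modeled yearling females. Our animals are aged in the hand against birth records, so that confusion does not arise. Use lambs per adult ewe without correction.

2. Total the lambs and adult ewes for each October. Include every female aged two or more, even if she raised nothing, because the model applies one average rate to the whole adult class.

3. Calculate R = lambs / adult ewes. Leave yearlings out, since they are reliably identified and have no lambs. For example, 35 lambs and 50 adult ewes give R = 0.70.

4. Multiply R by 0.5, because the matrix follows only females and about half of the lambs are female. Do not add a term for summer lamb mortality, as an October count already includes those losses.

5. Enter the top row as [0, 0.5 × R × SY, 0.5 × R × SA], where SY and SA are annual yearling and adult survival. Surviving yearlings will be adults at the next gather, so they contribute. Surviving lambs will be yearlings, so they do not. For past intervals, take R from the closing October. For the forecast, use the range of recent values.

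6. Enter the remaining rows as [SL, 0, 0] and [0, SY, SA], where SL is survival from the first October to the second. These rows move survivors into the proper stage.

7. Check against a completed gather. In the example, 0.5 × 0.70 × 50 returns 17.5 female lambs, half of the 35 handled. A mismatch usually means that the ratio was applied to different classes from those used to calculate it.

8. Multiply the matrix by this October's numbers of female lambs, yearlings and adults to obtain the forecast. File the ageing method with it, because this procedure depends on ages being known.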